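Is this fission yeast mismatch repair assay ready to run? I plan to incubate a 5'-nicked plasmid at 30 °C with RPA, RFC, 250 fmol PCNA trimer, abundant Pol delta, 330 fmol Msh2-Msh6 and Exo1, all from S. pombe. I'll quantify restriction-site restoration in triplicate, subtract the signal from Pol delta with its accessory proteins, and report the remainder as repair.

**Best answer:** Your subtraction assumes that one protein behaves identically after another arrives, although both use the same partner. With that partner in short supply, the newcomer can divert it. Chemists meet this when making guanidines: a base added to help the reaction captures the intermediate meant for their amine, and the yield drops.

Your Msh2-Msh6 could divert PCNA from Pol delta. The control would then contain strand-displacement product that your sample never makes, so repair would read low, or even negative.

In budding yeast, Msh2-Msh6 at roughly your ratio, 1.3 per PCNA trimer, almost eliminates that product until Exo1 or Rad27 is supplied. It acts through PCNA binding, probably competitively, even when unable to bind mispairs. That ratio isn't established for pombe, so test it first.

Add a tube lacking only Exo1 and another lacking only Msh2-Msh6. If the behaviour carries over, your original control should show a slow, flap-bearing fragment, adding Msh2-Msh6 should nearly erase it, and adding Exo1 too should give normal-sized fragments. Confirm any dip by lowering Msh2-Msh6, which should restore product. Use the tube lacking only Exo1 as your baseline, and report mature product separately from total cutting.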